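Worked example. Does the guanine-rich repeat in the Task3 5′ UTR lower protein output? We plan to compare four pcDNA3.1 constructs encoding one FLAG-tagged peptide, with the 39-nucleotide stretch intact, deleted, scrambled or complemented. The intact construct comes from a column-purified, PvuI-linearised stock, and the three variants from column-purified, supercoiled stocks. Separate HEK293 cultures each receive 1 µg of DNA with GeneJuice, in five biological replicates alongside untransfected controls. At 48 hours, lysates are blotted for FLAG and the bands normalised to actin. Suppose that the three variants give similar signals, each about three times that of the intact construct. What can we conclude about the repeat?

My first thought is that three different ways of disrupting the repeat agree, which looks persuasive. But those variants share something else: they are supercoiled, and only the intact construct is linear. I need to ask what each step does to those two forms.

PvuI cuts pcDNA3.1 in the ampicillin resistance gene, so the expression cassette should survive. However, cutting also removes supercoiling and exposes ends to cellular exonucleases. Column purification should remove the enzyme and salts, but it cannot restore the circle. GeneJuice has to package the DNA for delivery, and linear and supercoiled molecules form different complexes, with linear DNA generally giving poorer transient expression. Adding 1 µg of each matches copies in the dish, without matching usable templates in the nucleus.

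Could that account for threefold? The linear stock would only need to express about a third as well, and a severalfold penalty is, roughly, what I would expect. Actin corrects for lysate loading, untransfected cells establish FLAG specificity, and five replicates repeat the same bias. The shared peptide and tag give me no reason to suspect unequal detection.

I also wonder whether the repeat could change transcription or RNA stability. That would still be a real effect on protein output, so it only limits a claim about translation specifically.

I therefore cannot conclude that the repeat lowers protein output, because linearisation alone could produce the whole pattern. The repeat may still repress, but this comparison cannot show it. I would retransform uncut intact plasmid, prepare all four as supercoiled stocks in parallel, check them on a gel and repeat with a co-transfected reporter. Comparing cut and uncut versions of one variant would measure the linearisation penalty. If the gap persists with matched DNA, and reporter mRNA levels are similar, that would support translational repression.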